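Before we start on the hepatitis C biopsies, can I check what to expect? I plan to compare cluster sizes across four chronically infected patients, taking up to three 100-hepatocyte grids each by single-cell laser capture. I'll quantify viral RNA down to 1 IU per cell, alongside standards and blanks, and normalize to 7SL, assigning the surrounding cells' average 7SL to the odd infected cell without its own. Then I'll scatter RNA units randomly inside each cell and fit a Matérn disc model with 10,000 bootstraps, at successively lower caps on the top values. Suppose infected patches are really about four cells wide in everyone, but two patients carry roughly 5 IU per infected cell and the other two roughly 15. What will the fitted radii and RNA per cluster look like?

You should get similar radii in all four patients, roughly two cell widths, or 40 µm for 20 µm hepatocytes. RNA per cluster should differ about threefold. A disc four cells across holds about 12 or 13 cells, so expect roughly 60 IU against 190 IU within the section, before capping has much effect.

That's because the model takes its radius from the distance over which points cluster. Tripling the points in the same patch raises the number per cluster without widening it. Both 5 and 15 IU are comfortably above your limit, so you should see the patch edges in both pairs.

Could borrowing the neighbours' 7SL make adjacent cells artificially alike? That would matter if you were filling in many viral RNA values. Here you're replacing only the normalizer in an occasional cell, which keeps its own viral measurement. Its value may shift somewhat, but it stays infected and in the same place, so the radii will barely move.

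As for the caps, an unusually rich cell can look like a tiny cluster of its own and pull the radius down, so the estimates may rise a little and then level off as you trim those values. Once the cap drops to around 15 IU and below, RNA per cluster will fall in the richer pair towards that of the other two, while the radii stay near two cells.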